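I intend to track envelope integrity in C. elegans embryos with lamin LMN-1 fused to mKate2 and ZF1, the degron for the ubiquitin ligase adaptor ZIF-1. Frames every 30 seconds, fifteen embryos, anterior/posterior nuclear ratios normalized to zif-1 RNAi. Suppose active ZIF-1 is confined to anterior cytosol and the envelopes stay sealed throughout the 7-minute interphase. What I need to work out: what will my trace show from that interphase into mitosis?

The normalized anterior/posterior ratio should stay flat near 1 through interphase, then fall once the anterior envelopes open in mitosis.

The lamina lies inside the nucleus, so a sealed envelope separates the tag from cytosolic ZIF-1. Could ubiquitination loosen the reporter and distort the trace? That requires ligase access, which is absent for those seven minutes, or about fourteen frames. Afterwards the lamina is disassembling anyway, and any loosening would only reinforce a drop that already signals entry.

At breakdown, anterior reporter is degraded over the following minutes while posterior reporter is spared. Normalizing to zif-1 RNAi accounts for ordinary mitotic dispersal, and the anterior daughter nuclei should re-form dimmer.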